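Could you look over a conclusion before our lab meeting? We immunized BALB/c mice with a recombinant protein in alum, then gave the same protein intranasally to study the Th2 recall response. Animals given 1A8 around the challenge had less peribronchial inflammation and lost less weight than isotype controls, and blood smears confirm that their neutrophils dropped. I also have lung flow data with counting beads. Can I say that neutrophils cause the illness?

Results like yours arise when 1A8 removes Ly6G-bearing cells, and after alum priming and airway challenge those can include many lung eosinophils. Confirming neutrophil loss leaves that possibility open.

Use your beads to count lung eosinophils in each group, selecting CD11b-positive, Siglec-F-positive, CD11c-low granular cells with no Ly6G gate. Steady numbers would support a neutrophil contribution. If numbers are down, compare anti-CCR3 with its own control, verifying equal or better eosinophil removal and intact neutrophils. Protection there too would leave the neutrophil role unsettled. For the meeting, say that anti-Ly6G treatment reduced illness.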